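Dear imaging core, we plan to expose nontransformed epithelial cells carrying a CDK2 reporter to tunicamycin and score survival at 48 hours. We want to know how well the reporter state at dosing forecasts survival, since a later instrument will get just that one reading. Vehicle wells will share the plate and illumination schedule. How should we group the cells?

Light damage is the usual concern, but your identically illuminated vehicle wells will reveal any deaths caused by imaging alone.

Your design does resemble one in which a single group hides members with different fates, blurring a real effect. Stress moves many cycling cells into quiescence, and their improved survival narrows the gap between starting groups. That misleads anyone who takes the gap as a measure of how much quiescence protects.

You, however, want a forecast from one reading. Cells that later withdraw are part of what happens to a cycling population, so they belong in its survival figure.

Use two groups, CDK2-low and CDK2-active at dosing, with the cutoff calibrated on untreated cells. Keep those labels throughout, end each lineage when its last member dies, and report both survival fractions with confidence intervals. Their difference tells you how useful that reading is.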